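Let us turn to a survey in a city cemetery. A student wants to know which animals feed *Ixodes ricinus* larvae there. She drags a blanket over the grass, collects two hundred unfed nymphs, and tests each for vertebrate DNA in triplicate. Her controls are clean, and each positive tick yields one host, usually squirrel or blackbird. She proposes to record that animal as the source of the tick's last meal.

Is she entitled to? Recall when that reading fails. An adult has fed twice, and larval host DNA can survive both molts, appearing alone or beside the nymphal host, perhaps about as often. That evidence is thin and laboratories differ, so anyone studying adults should check it with ticks reared on known hosts. But she collected unfed nymphs. They have eaten once, as larvae, so there is no older meal to confuse with the last. She should go ahead, record each detection as a larval host, and report shares of detected meals.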